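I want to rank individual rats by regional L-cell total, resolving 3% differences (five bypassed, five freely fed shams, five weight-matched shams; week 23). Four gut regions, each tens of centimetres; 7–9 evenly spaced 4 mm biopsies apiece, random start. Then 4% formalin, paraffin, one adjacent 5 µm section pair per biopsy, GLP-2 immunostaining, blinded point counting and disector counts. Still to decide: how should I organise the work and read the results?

The limiting detail is the single section pair per biopsy. L-cells are sparse, and the disector counts only those whose nucleus appears in one section but not its partner. Assuming roughly 5–20 events per pair, each region yields about 40–180. Counting noise alone is then roughly 7–16%, before patchiness between biopsies and error in the reference volume.

Resolving a 3% difference between two rats requires about 1% error in each total, which means on the order of 10,000 counted cells per region. Even cutting that many more sections would leave the uncertainty from sampling only 7–9 sites. This design cannot rank rats that closely, and near neighbours would often swap places on resampling.

Organise the work around group comparisons instead. Define regions by the same anatomical landmarks, measure each region before taking biopsies, and balance the three groups across processing and staining batches. Count each disector in both directions. Measure paraffin shrinkage so that density and reference volume refer to the same tissue state, then multiply them to obtain totals.

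Plot each rat's total with its estimated sampling error, and compare group means with confidence intervals, using the rat as the unit. Bypass versus weight-matched sham tests for an effect beyond weight loss. Five rats per group can reasonably reveal large changes, such as a 50% rise or a doubling, but treat individuals within roughly 20–45% of each other as unresolved.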